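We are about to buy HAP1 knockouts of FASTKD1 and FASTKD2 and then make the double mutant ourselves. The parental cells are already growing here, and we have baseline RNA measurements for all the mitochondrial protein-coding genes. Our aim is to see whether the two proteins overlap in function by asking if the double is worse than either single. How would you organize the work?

Hold the purchase until you have tested the matched parent. HAP1 sometimes lacks FASTKD2, although other laboratories appear to detect it. If yours does lack it, the FASTKD2 knockout removes nothing and the FASTKD1 knockout is already effectively your double.

Measure all six FASTK transcripts and proteins by RT-PCR and western blot, including a mitochondrial fraction and expressing controls (143B for FASTKD2). If either target is undetectable, build the panel in a line expressing both. Then reblot the family in every clone before comparing phenotypes, since removing one member can deplete or increase another.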